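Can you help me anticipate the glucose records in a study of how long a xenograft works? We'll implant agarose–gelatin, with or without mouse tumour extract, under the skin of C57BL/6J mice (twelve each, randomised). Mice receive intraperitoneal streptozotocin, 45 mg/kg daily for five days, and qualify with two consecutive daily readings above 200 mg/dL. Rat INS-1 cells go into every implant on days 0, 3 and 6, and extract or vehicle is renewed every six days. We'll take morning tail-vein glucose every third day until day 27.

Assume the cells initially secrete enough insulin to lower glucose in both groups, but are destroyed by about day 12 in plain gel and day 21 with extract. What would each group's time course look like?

Let's start with what else could lower glucose. Low-dose streptozotocin leaves some mouse beta cells alive, so we might credit their insulin to the graft. Randomisation balances that reserve initially, though it needn't cancel perfectly, because the extract group gets longer relief from hyperglycaemia and might recover slightly more. To hide graft loss, however, those cells would have to regain control within about three weeks. In mice with confirmed diabetes on this regimen, hyperglycaemia usually persists or worsens over that period, so we'd expect at most a softer rebound or an occasional remission.

Now we can draw the curves. Both start above 200 mg/dL and fall over roughly days 3 to 9 as the three cell doses accumulate. The plain-gel curve turns upward as its cells die, reaching diabetic levels around days 12 to 15 and staying there. The extract curve stays low through about day 18, then returns to diabetic levels around days 21 to 24.

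So we expect two temporary dips, with relapse about nine days later with extract and each mouse's timing resolved to three days. The clearest separation is around days 12 to 18, and by day 27 both groups are hyperglycaemic again, possibly above their starting values.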